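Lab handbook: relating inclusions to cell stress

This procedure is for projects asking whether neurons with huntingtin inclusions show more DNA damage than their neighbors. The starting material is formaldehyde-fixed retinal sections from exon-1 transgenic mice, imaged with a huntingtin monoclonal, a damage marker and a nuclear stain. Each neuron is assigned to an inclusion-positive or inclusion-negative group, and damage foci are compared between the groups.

1. Before grouping neurons, co-stain with rim-labeling and proline-repeat antibodies from different hosts. Either alone may miss inclusions, putting affected neurons in the negative group.
2. Trial several clones, with nontransgenic controls, because performance varies between preparations.
3. Omit retrieval, which may change the staining differences.
4. Profile both channels through each inclusion. One antibody filling the other's ring suggests differing epitope availability and argues against an impermeable core.
5. Call neurons positive when either channel shows an inclusion, ringed or filled, and then compare damage. This makes the grouping less dependent on one clone.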